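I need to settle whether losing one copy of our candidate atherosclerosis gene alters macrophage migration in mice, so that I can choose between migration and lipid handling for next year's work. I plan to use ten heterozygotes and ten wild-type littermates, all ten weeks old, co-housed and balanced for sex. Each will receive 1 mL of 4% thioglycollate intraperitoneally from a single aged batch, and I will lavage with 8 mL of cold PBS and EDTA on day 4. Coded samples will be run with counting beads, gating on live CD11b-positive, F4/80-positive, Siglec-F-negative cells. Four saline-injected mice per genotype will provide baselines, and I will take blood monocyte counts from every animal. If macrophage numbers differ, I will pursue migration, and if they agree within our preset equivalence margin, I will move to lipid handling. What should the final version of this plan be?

My weak point is the step from cell numbers to migration. The day 4 count reflects monocyte entry, local proliferation, death, departure and how readily cells detach during lavage. A heterozygote that migrates poorly could both enter and leave more slowly, ending up with a normal count. Thioglycollate is also a strong stimulus, and several days of recruitment could let a modestly slower population catch up. Conversely, a lipid-handling defect could reduce the survival of macrophages loaded with debris and lower the count with migration intact. I cannot say how likely each is, but either result could send me into the wrong year's work.

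The technical side worries me much less. Littermates, one aged batch and coded samples cover the main sources of bias, while beads give absolute numbers and Siglec-F removes eosinophils. The saline animals will expose a difference in resident macrophages, and blood counts will flag a large difference in monocyte supply. None of these separates movement from accumulation, however, and more mice would only measure the same mixture more precisely.

An earlier harvest would come closer to measuring entry, but it needs another cohort and mainly tests monocytes. The existing lavages should already provide millions of macrophages per mouse, enough to test movement directly. That would not reproduce a plaque, but it would address the property I am choosing on.

I will keep the cohort and use spare cells from each elicited mouse in a coded, four-hour transwell assay, loading equal numbers of viable macrophages against medium alone and a low and a near-optimal dose of C5a. The decision will rest on that assay, with the mouse as the unit and its own preset margin. A clear difference sends me to migration, a confidence interval inside the margin sends me to lipid handling, and anything else remains unresolved.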